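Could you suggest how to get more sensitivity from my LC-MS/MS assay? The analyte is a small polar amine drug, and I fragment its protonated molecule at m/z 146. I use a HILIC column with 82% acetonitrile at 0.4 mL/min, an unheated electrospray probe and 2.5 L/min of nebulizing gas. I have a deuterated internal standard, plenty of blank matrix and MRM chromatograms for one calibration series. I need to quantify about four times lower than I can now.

Most people would turn up the nebulizer and retune the existing transition. On your source, that could make things worse. With so much acetonitrile and no probe heating, more nebulizing gas and faster LC flow can push an amine almost entirely into [M+ACN+H]⁺. Total signal can climb with the gas while [M+H]⁺ disappears, and your single transition would make this look like poor ionization.

1. Inject a strong standard through the column under your intended conditions, in full scan. Compare m/z 146 with the adduct at 187. This is the decisive measurement, and flow injection can make 146 look better than it is.
2. Repeat at nebulizing flows from 1 to 3 L/min and LC flows from 0.1 to 0.4 mL/min, writing down both ions' absolute intensities.
3. Increase the drying gas and desolvation line temperature. If 187 remains dominant, choose it as your precursor. Declustering may never restore 146, and cutting the acetonitrile far enough to help can ruin retention. If you are obliged to use 146, lower both nebulizing gas and LC flow.
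4. Collect product spectra of 187 and select two fragments of the drug's skeleton. Avoid 187 → 146, because solvent loss is less selective.
5. Monitor the deuterated standard's adduct as well, and calibrate on area ratios to compensate for variable adduct formation.
6. Lock the settings. You could start from 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C.
7. Where both precursors are measurable, compare calibration slopes, matrix factors and real sample concentrations.
8. Extend calibration to your target, requiring accuracy within ±20% and a CV no greater than 20% there.

A severalfold gain is plausible, but this behavior has not been established across compounds or instruments. Keep whichever precursor works better in your matrix.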